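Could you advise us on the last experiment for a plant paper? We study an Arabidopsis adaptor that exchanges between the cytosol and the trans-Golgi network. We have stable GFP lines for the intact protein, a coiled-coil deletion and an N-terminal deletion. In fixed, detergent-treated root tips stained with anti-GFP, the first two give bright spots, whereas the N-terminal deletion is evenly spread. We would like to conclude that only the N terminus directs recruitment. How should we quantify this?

Put your effort into living roots, because your slides cannot settle either half of that conclusion. The coiled-coil deletion could be almost entirely soluble, with its few bound molecules exposed when detergent cleared away the rest. The N-terminal deletion could bind well in life and come off during preparation. Its spread appearance also gives no assurance that other defects would show.

Here is the plan I would follow.

1. Pick lines with matched expression near that of the native adaptor, and obtain a free GFP line.
2. Cross in an independent red marker of the trans-Golgi network, such as VHA-a1-mRFP.
3. Mount live seedlings in medium at their growth temperature. Image the same root zone by confocal, recording both channels together because these compartments move. The weak cytosolic glow must be measurable while the spots remain unsaturated.
4. Draw organelle masks from red alone, trying the image mean plus five standard deviations first. Start cell outlines from the green channel's mean. Check these carefully where cells touch, refine the procedure, and use it for all lines.
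5. Remove background, divide the summed green signal within the organelle mask by that of the whole cell, and multiply by 100. Your conclusion should rest on this percentage. Collect roughly 20–30 cells per construct across several seedlings and independent lines.
6. Judge each deletion against the intact adaptor, which may itself be mostly cytosolic. Free GFP shows the value expected without recruitment.
7. Test complementation in the knockout, as weak recruitment may retain some function. Finding protein in a microsomal pellet would not show that it reached the right compartment.

The evidence for these artifacts is mixed and comes largely from cultured animal cells, so compare each line live and after your staining procedure. If you must submit sooner, describe the fixed patterns and state that the requirement for both regions is still open.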